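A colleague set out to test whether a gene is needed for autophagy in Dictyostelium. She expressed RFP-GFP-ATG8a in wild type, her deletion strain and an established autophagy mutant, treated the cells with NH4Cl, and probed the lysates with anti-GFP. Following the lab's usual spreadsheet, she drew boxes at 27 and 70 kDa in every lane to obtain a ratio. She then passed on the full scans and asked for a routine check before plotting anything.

The boxes may miss the product altogether. The spreadsheet suits a GFP-only reporter, whereas this tandem construct can be cleaved to an intact RFP-GFP pair of about 54 kDa without yielding detectable free GFP. In that event, her ratio would be close to zero for every strain, and a real defect would be invisible.

She should reopen the scans and look near 54 kDa. A band there should be scored if it is stronger in wild type than in the established mutant and also reacts with anti-RFP. Failure to react with anti-ATG8a would further support its identity. Some signal may persist in the mutant, since cells lacking ATG12 or ATG16 still form some autolysosomes.

The spreadsheet formula should become RFP-GFP / (RFP-GFP + full-length reporter), using anti-GFP intensities after background subtraction and comparing only cultures treated alike. Because the pattern has not been established across constructs, she should keep the 27 kDa box, adding its signal to numerator and denominator only if a band is present and depends on autophagy.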